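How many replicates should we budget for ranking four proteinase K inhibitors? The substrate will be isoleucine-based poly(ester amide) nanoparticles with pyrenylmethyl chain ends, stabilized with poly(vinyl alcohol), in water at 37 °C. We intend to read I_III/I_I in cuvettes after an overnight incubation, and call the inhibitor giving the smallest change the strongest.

Before counting replicates, ask whether one late value can identify a stage of the reaction. When a signal doubles back, slow and fast samples can give the same number, and repetition only makes that number more precise. Here a weakly inhibited digest could be past its maximum while a better inhibited one is just reaching it, reversing your ranking.

These particles begin near 0.61, much like pyrene in water. Degradation lifts the ratio to about 0.67–0.69, after which it can sink towards 0.65, possibly through aggregation of fragments.

Spend your cuvettes on time courses, starting with triplicates. Take each intact baseline, include enzyme-free and uninhibited controls, and check that the additions cause no immediate shift. Read every few minutes initially, then regularly through the uninhibited peak, expected at around six hours with 6.5 µg/mL particles and 167 µg/mL enzyme, and beyond. Rank the inhibitors by how long they delay the peak.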